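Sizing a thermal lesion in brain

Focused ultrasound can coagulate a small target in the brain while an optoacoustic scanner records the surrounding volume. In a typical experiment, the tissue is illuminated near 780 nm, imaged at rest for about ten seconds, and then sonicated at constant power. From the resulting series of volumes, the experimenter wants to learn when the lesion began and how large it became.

Look for an interruption of the heating curve. Warming raises the signal, but coagulation can turn it downward during sonication, probably because increased scattering keeps light out. The core may finish with less gain than its surroundings, so a brightness threshold can miss it.

Convert each voxel's signal S to (S − B)/B, where B is its baseline median. Discard voxels that fall from the outset. Average within shells 0.25–0.5 mm thick around the focus, using r = √(x² + y² + (z/h)²), with z along the beam and h the ratio of axial to lateral focal width. The innermost shell's downturn marks probable onset.

Fit A(1 − exp(−t/τ)) to each shell using only sonication frames, since cooling also lowers the signal. Count a shell as lesioned if it rises above noise, its rise is interrupted, and R² is below 0.95. Evaluate V = (4/3)πhr³ at both edges of the outermost such shell to obtain a coarse volume range.

Results differ between laboratories, so calibrate the cutoff against your own histology and confirm that unsonicated regions stay flat.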